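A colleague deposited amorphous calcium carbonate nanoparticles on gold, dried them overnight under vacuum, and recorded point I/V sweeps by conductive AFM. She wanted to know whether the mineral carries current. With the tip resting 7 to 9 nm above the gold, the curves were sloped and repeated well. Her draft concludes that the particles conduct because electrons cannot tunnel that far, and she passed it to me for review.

The conclusion is premature. Leakage can produce such curves up to roughly 20 nm, despite drying and good repeatability. Some laboratories find much lower limits, so she should measure hers.

She should sweep vaterite and gold particles of various heights under identical conditions, then plot the slope near zero bias against tip height above the substrate. Her sample is interpretable only above the height where vaterite reaches the noise and gold remains conductive, which may require thicker, continuous mineral. Meanwhile, the draft should report current that could not be distinguished from leakage.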